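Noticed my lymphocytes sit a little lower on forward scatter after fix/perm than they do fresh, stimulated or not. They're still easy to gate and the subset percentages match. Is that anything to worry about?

No, that's normal. Fixation and permeabilization change the cells' size and refractive index, so lymphocytes usually sit lower on forward scatter, and side scatter can shift too. Seeing it regardless of stimulation, with matching subset percentages, is just what you'd expect.

Draw your scatter gate on the fixed cells, and check that the forward scatter threshold isn't clipping the smallest ones. If they sit close to the debris, raise the forward scatter gain a little and save that setting for fixed samples. Otherwise, carry on as you are.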